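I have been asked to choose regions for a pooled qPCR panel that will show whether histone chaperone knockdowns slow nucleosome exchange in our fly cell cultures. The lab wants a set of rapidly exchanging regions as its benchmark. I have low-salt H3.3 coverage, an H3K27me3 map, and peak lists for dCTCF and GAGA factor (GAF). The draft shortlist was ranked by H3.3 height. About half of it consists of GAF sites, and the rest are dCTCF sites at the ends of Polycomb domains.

The panel only works if its benchmark regions really are fast before knockdown, and this ranking does not establish that. At GAF sites, H3.3 and new-histone labeling go up together. At domain ends occupied by dCTCF, the H3.3 summit tends to sit where labeling is weaker than in adjacent chromatin. Mixing the two could dilute a real knockdown effect and make us dismiss a relevant chaperone.

I will therefore split the list according to which proteins bind within 1 kb of an H3K27me3 transition, keeping sites elsewhere apart. The fast candidates will come from the GAF group. I will label the dCTCF boundary group as H3.3-enriched, with exchange probably below its surroundings.

Before ordering the full primer set, I want CATCH-IT, which metabolically labels new histones, and nucleosome density from our untreated cells. I will retain regions whose labeling exceeds their flanks after allowing for occupancy. That check matters even for GAF candidates, because the known pattern is an average from a single cell line and guarantees nothing about any one amplicon.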